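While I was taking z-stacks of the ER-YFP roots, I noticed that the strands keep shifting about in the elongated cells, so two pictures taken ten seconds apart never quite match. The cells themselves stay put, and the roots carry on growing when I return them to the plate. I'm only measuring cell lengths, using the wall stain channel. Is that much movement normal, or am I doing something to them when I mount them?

That movement is normal. The ER constantly remodels and streams along actin, especially in elongated cells, so images taken ten seconds apart should differ. Brisk streaming and continued growth are both good signs that your mounting is gentle.

It won't affect your cell lengths, because the walls stay put. Carry on as you are, and turn off the YFP channel if you don't need it, to save time and light exposure. Remount a fresh seedling only if streaming stops or, with propidium iodide, nuclei start staining brightly, which indicates damaged cells.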